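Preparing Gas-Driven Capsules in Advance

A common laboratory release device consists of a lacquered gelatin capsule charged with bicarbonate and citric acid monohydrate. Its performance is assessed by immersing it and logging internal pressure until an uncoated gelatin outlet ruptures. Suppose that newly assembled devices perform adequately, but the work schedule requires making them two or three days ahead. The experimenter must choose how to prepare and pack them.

A burst occurs when climbing gas pressure reaches the outlet's strength, which seems to decline throughout wetting. Slow capsules therefore burst weakly. Drying the acid, the customary precaution, removes water that speeds the reaction and can more than halve burst pressure. Use the monohydrate unchanged, assemble and foil-seal at 15–19% relative humidity, and store at room temperature without desiccant. Where constant timing demands dried acid as well, shield the outlet with enteric polymer while pressure accumulates in acidic fluid. Support for this practice is modest, so compare fresh and stored traces.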